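A hasty reader, seeing equally few behavioural arrests in narcoleptic mice given drug or vehicle through a brainstem cannula, would call the drug useless. But implantation and vehicle infusion can themselves nearly stop the arrests, possibly through stress. Even an effective drug would have little opportunity to show it.

The same reader might dismiss the inhibitor CLR01 as nonspecific because its inactive analogue, CLR03, also lowers a cellular signal. Yet higher doses of CLR03 harm fibroblasts kept without serum, by an unknown route. Both mistakes come from assuming that the comparator contributes nothing.

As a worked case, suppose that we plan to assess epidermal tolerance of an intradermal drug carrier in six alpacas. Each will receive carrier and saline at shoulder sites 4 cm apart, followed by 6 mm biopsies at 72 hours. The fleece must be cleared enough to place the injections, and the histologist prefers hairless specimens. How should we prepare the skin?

This choice imposes a physical intervention on every control, in the layer being judged. An intervention that mimics the treatment leaves the treatment less room to stand out. Hair removal, like cannulation, is needed for access, while damaged saline sites, like CLR03 wells, would make a real effect seem nonspecific. Lowering a dose solves the analogue's problem, but here we must adjust method and timing.

In horses, microscopic ulcers and inflammation can be present days after shaving and antiseptic scrubbing, even in outwardly normal skin. Suspect this in alpacas, and do not rely on a short rest. Clip all injection sites gently and identically, and shave immediately before biopsy. Since this approach is untested, take pilot biopsies of untouched and prepared, uninjected skin at 72 hours, and proceed if both are intact. Should controls later ulcerate, matching scores cannot establish tolerance.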